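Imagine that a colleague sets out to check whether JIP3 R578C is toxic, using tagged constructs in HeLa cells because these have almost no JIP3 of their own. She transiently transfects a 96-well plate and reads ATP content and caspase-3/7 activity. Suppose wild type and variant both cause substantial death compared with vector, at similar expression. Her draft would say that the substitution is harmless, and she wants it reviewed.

Comparing a variant with wild type is standard, but it cannot establish harmlessness when wild type also kills. HeLa cells express the paralog JIP4, on which wild-type JIP3 toxicity depends. Depleting JIP4 lessens or abolishes that toxicity and leaves R578C toxic. Too much combined paralog activity may explain this, or the variant may simply have more of the same toxic activity.

She needs all three plasmids under both control and JIP4 siRNA. The day after seeding at 70% confluence, she should deliver 7.5 nM siRNA with RNAiMAX. Plasmid follows 24 hours later, at 1 µg/mL with Lipofectamine 2000, left on overnight. After 24 hours of recovery, she should read both assays against vector wells that received the same siRNA. Blots must show JIP4 depletion and matched construct levels across conditions, since a drop in wild-type expression could imitate rescue.

If only wild type is relieved and a second siRNA agrees, she can report support for toxic gain of function. She should delete "harmless" and repeat the plate with knockdown included.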